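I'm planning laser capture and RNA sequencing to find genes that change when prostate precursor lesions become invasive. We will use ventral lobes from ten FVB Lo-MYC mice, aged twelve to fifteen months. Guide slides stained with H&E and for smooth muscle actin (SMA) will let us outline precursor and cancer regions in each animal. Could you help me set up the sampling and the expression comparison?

Your expression groups will arise from outlines drawn on guide slides, so every gene you find depends on those calls. In this model, cribriform prostatic intraepithelial neoplasia (PIN) often loses almost its whole SMA sheath without visible invasion, and usually retains some basal cells. Outlining cancer by SMA loss risks putting PIN on both sides of the comparison.

Why the markers diverge is not established. Muscle may thin first, with basal cells vanishing only at frank invasion. Alternatively, a complete SMA gap may signal invasion in progress, with basal cells carried over from the parent gland. In that case, insisting on basal loss would miss early cancer. The plan below serves under either account, though it hasn't been shown to classify more accurately.

1. Next to your capture sections, stain for SMA (clone 1A4, 1:1000), for keratin 5 or p63, and with H&E. Confirm that both antibodies label benign glands.
2. Find suspect borders by SMA, then search them for stromal extension and flattened basal cells. Requiring extension matters most.
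3. Outline glands with bridged lumens and no stromal entry as cribriform PIN, however little SMA survives. Annotate complete gaps.
4. Outline small buds or nests entering stroma through SMA-free regions as apparent microinvasion, even with basal cells present. Expect less atypia here than in PIN.
5. Outline infiltrating glands without basal cells as unequivocal carcinoma, after confirmation on a deeper section. Most microinvasive foci won't qualify.
6. Capture each class into its own tube for each mouse, and include mouse in the expression model.

Keep the basal stain throughout, since mixed tissue cannot be sorted after extraction. Compare PIN with apparent microinvasion and with unequivocal carcinoma as two distinct contrasts. If either class yields too little RNA, cut more sections and keep the classes apart.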